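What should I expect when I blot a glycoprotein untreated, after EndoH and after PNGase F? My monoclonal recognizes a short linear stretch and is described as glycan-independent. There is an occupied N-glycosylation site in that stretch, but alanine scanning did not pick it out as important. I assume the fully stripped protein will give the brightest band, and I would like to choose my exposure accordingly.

Be prepared for the PNGase F lane to be faint or empty. The enzyme leaves negatively charged aspartate where the glycosylated asparagine was, so your epitope itself changes. Neither glycan independence nor tolerance of alanine shows that the antibody accepts that charge. EndoH keeps the asparagine, with one sugar attached, so that lane may stay visible.

Evidence for this loss is limited, and some antibodies do improve after digestion, so test yours. Stain the digests for total protein and probe a duplicate blot for a distant epitope. If both show the protein, a blank means recognition failed.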